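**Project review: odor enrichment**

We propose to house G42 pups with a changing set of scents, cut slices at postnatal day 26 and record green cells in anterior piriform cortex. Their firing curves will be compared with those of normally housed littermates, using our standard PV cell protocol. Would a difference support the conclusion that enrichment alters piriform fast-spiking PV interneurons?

Most people would start by accepting green cells as fast-spiking. In young piriform cortex, G42 cells are high-resistance, broad-spiking and adapting, so that conclusion would fail.

1. Compare resistance, spike width and maximum rate in about five piriform and five neocortical green cells from shared slices, to separate region from technique.
2. If piriform alone differs, rescale the protocol from those recordings and stain for PV, since fluorescence doesn't establish identity.
3. Even matching cells need comparison with local PV-Cre cells to represent the class. For this claim, use PV-Cre confirmed by staining.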